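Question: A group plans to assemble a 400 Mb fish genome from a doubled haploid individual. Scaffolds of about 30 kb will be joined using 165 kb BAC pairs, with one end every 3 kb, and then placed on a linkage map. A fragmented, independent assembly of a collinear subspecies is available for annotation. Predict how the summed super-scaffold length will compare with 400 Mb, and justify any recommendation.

Model answer: Separately assembled haplotypes are the familiar cause of an oversized assembly, but a doubled haploid has only one haplotype.

The relevant feature is a mismatch of scale, with connectors five to six times as long as the units being ordered. Under those conditions, a unit is linked to distant partners and seldom to the one beside it. Several chains can then run through one region without meeting, and summing their lengths counts that region repeatedly.

In this project the units are scaffolds and the connectors are BACs. An end every 3 kb gives each scaffold many links, but shortens none of them. The sum will therefore probably exceed 400 Mb substantially, suggesting a larger and less completely sequenced genome than the fish has. This happens in rice, and the geometry gives reason to suspect it here, although it doesn't fix the size of the excess. A large surplus, with different super-scaffolds covering the same map intervals, would support the diagnosis.

The group should establish intermediate-range links before using the BACs, and the subspecies assembly offers these without further sequencing. Scaffolds should be joined when unique anchors place them consecutively on one of the relative's scaffolds, with at least two pieces of supporting evidence. Only order, orientation and approximate gaps should be borrowed, never bases. Experience with this remedy is narrow, so collinearity should be verified on the linkage map, with 40 kb fosmid ends as the fallback. The BAC pairs are added afterwards, when the span should come out much nearer 400 Mb.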